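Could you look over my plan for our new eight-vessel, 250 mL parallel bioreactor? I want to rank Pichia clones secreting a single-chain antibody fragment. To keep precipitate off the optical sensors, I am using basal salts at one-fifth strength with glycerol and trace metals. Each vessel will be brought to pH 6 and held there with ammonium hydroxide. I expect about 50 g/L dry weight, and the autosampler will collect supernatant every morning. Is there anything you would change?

Put 5 g/L ammonium chloride in every vessel before setting the pH and inoculating. Your starting ammonium comes from neutralizing phosphoric acid, so the dilution cuts it from roughly 350 to 70 mM at any vessel size. The controllers follow acidity and may not maintain that reserve.

Without the supplement, proteolysis can start abruptly and destroy all the fragment between morning samples, making good clones look empty. Waiting for a warning is therefore unsafe. This advice rests on limited process experience, so check it with ammonium readings and reducing gels every few hours in your first run.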